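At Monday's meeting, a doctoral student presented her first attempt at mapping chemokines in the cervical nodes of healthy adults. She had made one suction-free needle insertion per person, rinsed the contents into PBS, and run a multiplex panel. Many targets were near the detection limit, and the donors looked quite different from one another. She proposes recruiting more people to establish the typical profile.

Add a second insertion into the same node and analyze its first rinse before expanding recruitment. Initial insertions can recover protein poorly and unevenly, which more donors will not fix. Use a fresh 23G needle, rinse with 1 mL of ice-cold PBS, and keep the supernatant after five minutes at 400 g. Accept a red tint, and check blood's contribution by putting fingertip blood through an identical needle and rinse. Because this advice is provisional, compare both insertions on abundance, donor agreement, and proteins undetected in that blood control.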